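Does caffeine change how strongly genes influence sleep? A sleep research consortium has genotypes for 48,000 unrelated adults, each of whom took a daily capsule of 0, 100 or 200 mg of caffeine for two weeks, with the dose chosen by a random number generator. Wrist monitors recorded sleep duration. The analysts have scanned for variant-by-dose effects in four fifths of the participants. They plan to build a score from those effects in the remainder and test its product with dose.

The plan is sound. Such a product can mislead when the exposure is a heritable trait whose genetic effects might be modified by the outcome. The measured exposure then carries a genotype-by-outcome term, and the product predicts the outcome by construction, whatever standard errors are used. That case calls for putting the exposure's polygenic score in the product and testing both directions.

Here, a random number generator set the dose. Neither genotype nor sleep could influence it, so the direction is known and the dose itself belongs in the product. A polygenic score for assigned dose would predict nothing.

In the held-out participants, build S_add from the scan's additive weights and S_int from its interaction weights. Standardize both and fit:

Sleep = β₀ + β₁S_add + β₂Dose + β₃S_int + β₄(S_int×Dose) + covariates + ε.

Test β₄ = 0 with robust standard errors, since sleep may be more variable at higher doses. A significant coefficient is evidence that assigned caffeine dose modifies polygenic effects on sleep. No reverse analysis is needed.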